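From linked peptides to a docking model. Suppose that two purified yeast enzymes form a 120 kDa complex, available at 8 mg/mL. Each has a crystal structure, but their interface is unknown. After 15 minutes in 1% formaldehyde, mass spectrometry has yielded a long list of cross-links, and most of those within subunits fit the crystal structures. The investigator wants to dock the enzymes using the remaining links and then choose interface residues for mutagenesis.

Repeat the cross-linking with BS³ and verify the complex's shape before docking. Formaldehyde at 1% can aggregate purified proteins in 10 minutes, and contacts within aggregates could direct mutagenesis to a false interface. Agreement with crystal structures is weak reassurance, because most links can still fit in damaged material.

Add freshly dissolved BS³ at 1 mM, here a 15-fold excess, in amine-free buffer near pH 7.4. Take time points around 30 minutes, quench with 20-50 mM Tris, pH 8, and select the earliest with sufficient linkage on a denaturing gel. Overall shape usually withstands 1-10 mM for up to an hour. The fallback is 0.1% formaldehyde for 10-20 minutes, quenched with 500 mM Tris, pH 8, which yields severalfold fewer links than 1%.

Because these ranges come from few proteins, compare background-subtracted small-angle X-ray scattering from treated and untreated complex. Reject samples that gain intensity below about 0.5 nm⁻¹. Dock with links from accepted samples only, using a Cα distance limit of about 30 Å.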